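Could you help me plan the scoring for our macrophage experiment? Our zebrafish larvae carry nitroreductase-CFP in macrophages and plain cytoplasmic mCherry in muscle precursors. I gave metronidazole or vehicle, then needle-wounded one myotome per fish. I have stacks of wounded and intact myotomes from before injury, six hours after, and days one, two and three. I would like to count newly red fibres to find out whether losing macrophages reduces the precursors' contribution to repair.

Counting newly red fibres is the right approach here. It becomes misleading when the ablated cells themselves carry the mCherry used to score repair. Their death releases abundant protein, which probably enters injured fibres and briefly colours them without fusion. Your nitroreductase is in the CFP-labelled macrophages, while the mCherry is in precursors that the drug does not target. You have no mass killing of red cells to supply that label, so you can score in the usual way.

1. Confirm macrophage depletion by counting intact CFP cells in treated and vehicle larvae. Check the later stacks too, since macrophages may return during repair.
2. Code the files so that the scorer does not know the treatment, and confirm that red acquisition settings match throughout.
3. Mark the fibres that were red before injury. They reflect earlier development and form your baseline.
4. Count the additional red fibres in the same myotome on each day, working through the full stack so that each is counted once. Expect the main rise from about one to two days, and use the vehicle larvae to choose the comparison window.
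5. Make the same count in the intact myotome, which shows how much labelling comes from ordinary growth. Subtract that gain from the gain at the wound for each fish.
6. Measure initial wound size in both groups. Larger wounds heal more slowly, so unequal injuries could imitate a treatment effect.
7. Compare the adjusted gains between treatments, with the larva as the unit of replication, and give the difference with a confidence interval.

A smaller gain in treated fish would support a role for macrophages in precursor-derived repair. Siblings lacking nitroreductase but given metronidazole would let you check for an effect of the drug itself. Counting mononucleate red cells at the wound will also help you judge whether fewer precursors accumulated there.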